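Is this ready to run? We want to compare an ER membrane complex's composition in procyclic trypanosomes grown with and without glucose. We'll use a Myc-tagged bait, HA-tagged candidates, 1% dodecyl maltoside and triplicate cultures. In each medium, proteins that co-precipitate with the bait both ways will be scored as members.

Best answer: Your scoring treats partial agreement as absence, which removes real cases with harmless quirks. Genome assembly suffers similarly when demanding perfect end-to-end overlaps rejects correct fragments with odd tips.

Here the quirk is one-way precipitation, possibly from an inaccessible tag. You could omit true subunits and miss their response to glucose. Not every lab sees this, so check yours.

Change the scoring first, so that a failed reverse pull-down disqualifies nothing. For each medium, require reproducible native co-migration and specific precipitation in either direction. Add untagged cells, since anti-HA can give its own band around 720 kDa. Detergent can also strip subunits, so titrate it down before retagging or scoring a missing band as a loss.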